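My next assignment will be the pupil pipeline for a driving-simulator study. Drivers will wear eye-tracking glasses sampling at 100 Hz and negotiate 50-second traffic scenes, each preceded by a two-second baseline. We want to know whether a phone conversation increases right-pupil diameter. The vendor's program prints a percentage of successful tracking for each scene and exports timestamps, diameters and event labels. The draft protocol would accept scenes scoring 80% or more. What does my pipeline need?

I need to know whether that percentage reflects the right-pupil data I'll actually have. With the SMI RED250 and BeGaze, used head-free, many trials pass despite long gaps, because the gaps are labeled as blinks and blinks aren't counted as lost. A near-perfect trial there can be missing about a third of one eye's signal. Whether our glasses share the problem is an open question. If they do, I could be averaging long interpolated stretches as though they were measurements.

First I'll read how the percentage is defined. If it uses raw right-eye samples and treats both blinks and zeros as missing, I can take it as coverage. Otherwise, I'll work through these steps.

1. I'll export the right eye's timestamps, diameters and labels before interpolation or smoothing.
2. For every scene I hope to keep, and its baseline, I'll count samples with a positive diameter and no blink label. Coverage is that count divided by duration times sampling rate, so the denominators are 5,000 and 200. A handful of clean scenes won't certify the others.
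3. I'll find the longest blink in each period, expecting real ones to last a few hundred milliseconds.
4. If coverage trails the percentage only by ordinary blinking, I'll keep the draft screen and normal blink removal.
5. If there are large shortfalls or multi-second blinks, I'll first try limits borrowed from the RED250. After the 80% screen, any blink over 5,000 ms disqualifies a scene. I'll look at coverage as well, since brief gaps pile up.
6. In that case I'll also require baselines with no blink over 500 ms and at least 80 valid samples, the same fraction as 200 out of 500 at 250 Hz.
7. I'll remove zeros and blink samples, plus 100 ms before and after each blink.

On the RED250, the blink and baseline rules can eliminate over a third of trials that passed the ratio screen. I'll therefore ask for spare scenes now, and have the pipeline report usable seconds and the exclusions under each rule.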